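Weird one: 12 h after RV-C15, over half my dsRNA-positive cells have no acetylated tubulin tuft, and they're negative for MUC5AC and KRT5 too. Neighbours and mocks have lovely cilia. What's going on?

My best bet is that they're ciliated cells that have lost their tubulin tuft. RV-C enters through CDHR3, which is largely restricted to the ciliated lineage, and by 12 hours acetylated tubulin can disperse through infected cells while nuclear FOXJ1 stays. Healthy neighbours and mocks fit that, although it may not hold in every culture system, so confirm it in yours.

The next possibility is that they never had a tuft. Immature ciliated cells express plenty of CDHR3 while amplifying their centrioles, and would be negative for all three of your markers. That's more likely if the cultures are young or still differentiating. Less likely are secretory cells without MUC5AC, which your panel would also miss.

First, look at side views of your existing stacks. Check that they extend above the tallest infected cells, since a bulging cell can carry its tuft out of range, and that the dsRNA forms cytoplasmic puncta around a nucleus or in a peripheral ring, with nothing similar in mocks. Dispersed tubulin or rounded cells with sparse cilia would favour damage.

The most useful next stain is dsRNA with FOXJ1 and acetylated tubulin, using isotype-specific secondaries for mouse antibodies. Score FOXJ1-positive cells as ciliated, and record tubulin separately as apical, dispersed or absent. FOXJ1 also marks immature cells, so compare the fraction of FOXJ1-positive cells lacking tufts in infected cells, neighbours and mocks. An excess among infected cells favours damage. If many tufted infected cells lack FOXJ1, don't trust a negative to exclude the lineage.

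On other pieces of membrane, add SCGB1A1 for secretory cells and a basal body marker such as centrin or gamma-tubulin. An apical field of basal bodies suggests a mature cell, whereas clusters deeper in the cytoplasm suggest an immature one.

If it's still unclear, fix at about 6, 8, 12 and 24 hours, rechecking FOXJ1 at each. If infected cells start out tufted and become bald, that's damage, though lost staining doesn't prove the cilia were shed. If they're bald from the first detectable signal, immature cells become the better explanation. Wash gently and spin the apical washes onto slides, because shed cells are easily missed. Until you have FOXJ1, score these as dsRNA-positive cells without a tuft, since calling them non-ciliated would imply a tropism you haven't shown.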